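To test whether a gene protects a plant from a virus, researchers grade its symptoms. The gene may greatly reduce yellowing yet leave leaf curling intact, so a combined grade makes good protection look poor.

To learn how mice respond to mistakes, researchers analyse successive choices. Engaged mice tend to switch sides, but disengaged spells of repeating one side can overwhelm that tendency. Both summaries fail by merging parts that behave differently.

**Exercise**

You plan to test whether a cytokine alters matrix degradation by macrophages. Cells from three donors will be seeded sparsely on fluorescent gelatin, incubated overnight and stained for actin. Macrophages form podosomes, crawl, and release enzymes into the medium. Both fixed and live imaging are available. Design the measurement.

**Solution**

One kind of mark can be made here by several processes, and a total will mute whichever responds most. Digestion at podosomes could resemble the unchanged curling, and digestion by released enzyme the yellowing. If they moved in opposite directions, as the mouse behaviours do, they could even cancel, making the cytokine seem inert.

In melanoma cells, distant degradation can change much more than local degradation, probably through protease on vesicles. For macrophages this is a suspicion, which separate counts will test. Draw an actin mask, then calculate inside spots per degrading cell and outside spots per cell-free area, using degraded area where spots merge. Match density and time, and compare the outside count with an unseeded coverslip. Position alone cannot distinguish secretion from trails, so track treated and untreated cells on the same gelatin. More distant spots without faster movement would argue against extra travel.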